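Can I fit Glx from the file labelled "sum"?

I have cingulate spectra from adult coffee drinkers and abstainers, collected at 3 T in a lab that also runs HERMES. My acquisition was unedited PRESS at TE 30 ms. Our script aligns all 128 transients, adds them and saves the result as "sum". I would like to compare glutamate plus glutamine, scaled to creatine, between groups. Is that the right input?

Yes. The sum that deserves caution is the one from HERMES at TE 80 ms. Its Glx can vary with linewidth and generally shows more relative scatter among adults than Glx from the GABA difference spectrum. Rescaling cannot turn either into a stand-in for short-TE PRESS, since both may rank people differently. Evidence from different labs is mixed, so verify that with paired scans if you switch sequences.

Your file simply combines short-TE PRESS transients. Fit it, apply your routine quality criteria and compare the groups.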